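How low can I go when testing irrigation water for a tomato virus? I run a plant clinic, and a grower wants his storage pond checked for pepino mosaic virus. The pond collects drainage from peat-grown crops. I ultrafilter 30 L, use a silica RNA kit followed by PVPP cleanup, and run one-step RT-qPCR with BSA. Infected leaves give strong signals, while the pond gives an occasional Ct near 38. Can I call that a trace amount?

Concentrating pond water also concentrates humic acids, which can get through silica and PVPP and make plentiful viral RNA read as a trace. Your leaf controls cannot reveal this, and BSA may hardly shift it.

Put T4 gene 32 protein in the master mix at 25 ng/µL final, alongside 400 ng/µL non-acetylated BSA, for samples and standards alike. Start with 5 µL of extract per 25 µL. This protein binds single-stranded nucleic acids and seems to help reverse transcription. Where it works, signals can rise tens of times or more.

It does not work for everyone, and the supporting data are sparse, so see for yourself. On one plate, add equal amounts of pepino mosaic virus RNA to your most troublesome extract and to clean water. Test each in triplicate without additives, with each protein, and with both. Subtract water Ct from extract Ct, allowing for virus already present, and adopt the mix with the fewest dropouts and smallest gap.

Repeat that spike for every pond sample. A gap above roughly two cycles means further cleanup or dilution and another run. Until it closes, a negative is inconclusive.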